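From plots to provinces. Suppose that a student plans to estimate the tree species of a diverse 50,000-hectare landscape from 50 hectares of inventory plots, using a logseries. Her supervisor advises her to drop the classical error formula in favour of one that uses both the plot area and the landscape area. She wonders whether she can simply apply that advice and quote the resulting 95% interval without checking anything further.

She can rely on the choice of variance, but she should check its shortcut formula and state the model assumption.

Fisher's classical variance badly understates the uncertainty of an extrapolated total. Even with exact logseries abundances, the real standard error at 1% sampling of a rich region is about three to five times his. The area-based variance gives close to 95% coverage under the logseries for regions 100 to 50,000 times the sample. Her ratio of 1,000 lies within that range.

She begins with s species and n trees in plot area a, within landscape area A. Solving s = α ln(1 + n/α) yields α, from which ω = aα/n and S = α ln(1 + A/ω). Writing U = S − s, x = a/(a + ω) and X = A/(A + ω), she obtains

Var(S) ≈ U + (U/α − X + x)² × α/(s/α − x).

This expression is approximate, so she should simulate about 1,000 inventories from her fitted model, refit them, and compare the standard deviation of the totals with √Var(S). Comparison with Chao1, ACE or the first-order jackknife cannot substitute for this, because all three underestimate logseries richness in such small samples.

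Whether the landscape follows a logseries is a separate matter, which the interval does not address. The estimate can be about 60% too high with lognormal abundances and twice the truth with geometric ones. She should apply a chi-squared or discrete-adjusted Kolmogorov-Smirnov test to the plots, remembering that a pass does not eliminate these biases. The method works for doubling the sampled area in Brazilian Atlantic Forest trees, but its coverage for a thousandfold extension in real or clumped stands remains to be shown.

She should quote S ± 1.96√Var(S), or the simulated interval if that is wider, and describe it as conditional on a landscape-wide logseries.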